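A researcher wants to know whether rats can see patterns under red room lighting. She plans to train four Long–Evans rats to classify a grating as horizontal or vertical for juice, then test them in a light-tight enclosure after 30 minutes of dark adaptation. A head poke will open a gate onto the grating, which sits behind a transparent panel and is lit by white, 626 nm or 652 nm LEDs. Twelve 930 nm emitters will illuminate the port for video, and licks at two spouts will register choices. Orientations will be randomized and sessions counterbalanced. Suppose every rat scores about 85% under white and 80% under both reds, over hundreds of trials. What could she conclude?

Let's start with what 80% requires. With orientations randomized, guessing gives 50%, and hundreds of trials put every rat far beyond that. The panel prevents whisker contact, so we are looking at visual discrimination, and we need to establish which light supports it.

We have a second source in the box, the twelve infrared emitters. Could the rats be using those? Their rods and green cones peak near 500 and 510 nm, and sensitivity falls steeply at longer wavelengths. At 626 to 652 nm we still have very roughly a hundredth to a thousandth of peak sensitivity, which is usable with a bright source. At 930 nm we are many orders of magnitude lower again. Having twelve emitters buys us only about one order of magnitude, and their emission band lies well out in the infrared. They would have to support most of the performance to change our reading, which is implausible at video illumination levels. An infrared-only block would document this cheaply, and we would expect chance.

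Next we might ask whether the red LEDs leak something greener. Their shorter-wavelength edge will contribute disproportionately, but red LEDs have narrow bands, and that edge would also be present in a room lit by them. The enclosure excludes outside light. We therefore have no need for a hidden source, because the known pigments can absorb enough of the red light itself.

She can conclude that dark-adapted Long–Evans rats see patterns under both 626 and 652 nm LED light, well enough to classify this grating almost as accurately as under white. That requires no red colour vision. We would report the intensity and grating size, since much dimmer lamps or finer patterns could give lower scores, but she should not treat comparable red room lighting as darkness for her rats.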